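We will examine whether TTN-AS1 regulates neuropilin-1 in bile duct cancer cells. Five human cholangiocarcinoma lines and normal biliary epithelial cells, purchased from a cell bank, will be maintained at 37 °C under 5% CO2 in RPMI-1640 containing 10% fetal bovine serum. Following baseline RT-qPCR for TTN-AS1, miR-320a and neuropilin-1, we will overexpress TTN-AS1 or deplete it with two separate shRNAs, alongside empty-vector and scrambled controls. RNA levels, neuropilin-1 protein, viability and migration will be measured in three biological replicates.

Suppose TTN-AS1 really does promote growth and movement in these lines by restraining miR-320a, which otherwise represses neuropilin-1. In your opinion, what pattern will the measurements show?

Overexpressing TTN-AS1 should increase neuropilin-1 protein, viability and migration relative to empty vector, while both shRNAs should reduce them relative to the scrambled control. Neuropilin-1 mRNA will probably follow the protein. Measured miR-320a should move in the opposite direction if TTN-AS1 promotes its loss, although sequestration alone could leave its total level unchanged. At baseline, the cancer lines will probably tend towards higher TTN-AS1 and neuropilin-1 and lower miR-320a than normal biliary cells, though the mechanism does not require a perfect ranking.

These directions follow from two inhibitory steps in series. More TTN-AS1 leaves less active miR-320a, which releases neuropilin-1 from repression. Depleting TTN-AS1 frees the microRNA to destabilise the neuropilin-1 transcript and limit its translation. Knockdown should be clearest in lines starting with abundant TTN-AS1, and overexpression in those starting with little. The more effective shRNA should generally have the larger effect.

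Unnoticed mycoplasma can alter growth and gene expression, but nothing here suggests it in these cell-bank cultures. Each manipulation is also compared with a control from the same parent culture, which would share any infection. To create or reverse this pattern, contamination would have to track the constructs across several lines, which is implausible.

You should therefore see neuropilin-1, viability and migration rise and fall together with TTN-AS1, with the size of the response varying among lines.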